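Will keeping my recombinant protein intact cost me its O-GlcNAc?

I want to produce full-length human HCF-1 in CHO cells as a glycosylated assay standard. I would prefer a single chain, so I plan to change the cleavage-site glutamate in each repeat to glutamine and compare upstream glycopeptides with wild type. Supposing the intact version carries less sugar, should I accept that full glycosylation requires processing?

Best answer: That comparison cannot tell you, because the way you stop processing may matter. For a single-repeat fragment overexpressed in human cells, even gentle substitutions of that glutamate reduce upstream sugar. Stopping the cut by disrupting enzyme docking leaves the sugar nearly unchanged. Full-length protein in hamster cells is a different setting, so check before scaling up.

Make a version that keeps the glutamates but replaces each repeat's docking threonines with alanines. In the single-repeat fragment, these are positions 17, 19, 21 and 22. Express it, your glutamine version and wild type at comparable levels in replicate, and make sure both mutants remain whole.

Measure the mutants, wild-type precursor and cleaved material separately. Express each glycoform of a common upstream peptide as a fraction of all its forms, including the sugar-free one.

A decrease in the docking mutant too would leave you needing to untangle enzyme recruitment from cleavage. Provided it matches wild type, confirm by deleting the complete recognition sequences, and produce your standard from the docking mutant.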